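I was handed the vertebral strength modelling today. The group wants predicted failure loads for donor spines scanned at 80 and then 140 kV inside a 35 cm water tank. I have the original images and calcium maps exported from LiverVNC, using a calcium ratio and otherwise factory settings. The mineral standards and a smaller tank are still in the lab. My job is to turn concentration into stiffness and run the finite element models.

First I must remake the maps with the iodine beam-hardening correction off, entering the standards' low-versus-high-energy HU slope from the large tank and recalibrating concentration there. That correction overadjusts calcium, so the present maps probably miss about a fifth of the mineral, making my modelled bones too weak.

I won't simply scale them up, since that estimate rests on one scanner. Ratios can rise with size sequentially but fall with split filters, where results can saturate in either direction. Measuring the slope in both tanks will show our trend.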